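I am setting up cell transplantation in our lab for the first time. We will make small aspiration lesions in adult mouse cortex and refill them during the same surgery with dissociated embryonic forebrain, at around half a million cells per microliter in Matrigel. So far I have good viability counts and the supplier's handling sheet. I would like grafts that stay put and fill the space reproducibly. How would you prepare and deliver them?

The choice that matters most is dilution. Begin with 10 µL of Matrigel for every 40 µL of medium, kept on ice, and resuspend your pellet in that. Typical stock ends up near 2 mg/mL. Your sheet probably recommends at least 3-4, but this weaker carrier retains packed cells in a small lesion. Going up to a quarter or a third Matrigel buys no security, because grafts tend to become less uniform and leave spaces beside the host. Going down to a sixth tends to give smaller grafts, possibly with more vessels.

Irrigate until the lesion stops bleeding, usually 5-20 minutes. Load a volume equal to π × radius² × depth, and expect to top up by about half a microliter. Give it 10-30 minutes before applying the coverslip, and keep waiting if it is still runny at ten.

This advice rests on little evidence, and results elsewhere are uneven. Bracket your starting ratio with 1:3 and 1:5, then examine area, cell distribution, borders and vessel density after a fortnight.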